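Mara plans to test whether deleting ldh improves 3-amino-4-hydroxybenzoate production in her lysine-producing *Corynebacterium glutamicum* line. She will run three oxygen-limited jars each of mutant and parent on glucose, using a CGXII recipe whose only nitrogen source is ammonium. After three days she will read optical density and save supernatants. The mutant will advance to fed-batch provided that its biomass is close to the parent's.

**Review.** That rule would discard the better producer. Expect the mutant to grow poorly in this medium while reaching about 1.7 times the parent's titre. Urea improves its growth, for unknown reasons, and with urea it keeps pace with the parent early in fed-batch. The evidence covers one strain, and urea's own effect on production is unsettled, so Mara should run both strains with and without it in matched, replicated jars and assay the supernatants. If growth improves at no cost in titre, both should get urea in fed-batch, where titre and yield decide.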